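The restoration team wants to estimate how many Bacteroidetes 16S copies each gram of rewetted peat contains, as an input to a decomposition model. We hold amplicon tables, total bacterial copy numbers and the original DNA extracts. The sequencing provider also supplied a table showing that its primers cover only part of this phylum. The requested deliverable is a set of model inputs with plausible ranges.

Most analysts would divide read share by predicted coverage, then multiply by total copies. That could enlarge the error, since an incompletely covered phylum may already be overrepresented if it amplifies better than average. We will first assay Bacteroidetes by qPCR in the original extracts and compare their fraction of total copies with their read share, allowing for surplus or deficit. Input ranges will span both estimates, with shotgun sequencing checking large disagreements. We will examine simple mismatch tallies alongside weighted scores, as sparse evidence favours tallies, but neither supplies a correction factor.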